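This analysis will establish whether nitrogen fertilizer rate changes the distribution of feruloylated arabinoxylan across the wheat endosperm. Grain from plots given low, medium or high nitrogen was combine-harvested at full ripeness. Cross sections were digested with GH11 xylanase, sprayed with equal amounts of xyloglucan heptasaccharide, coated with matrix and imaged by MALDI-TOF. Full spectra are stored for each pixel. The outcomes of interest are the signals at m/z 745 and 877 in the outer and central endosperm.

All of the grain is mature, which makes the existing xylanase digests suitable. Trouble with these two masses arises in young grain, where heavy acetylation produces large peaks at 743 and 875 whose M+2 isotopes bury a very small ferulate signal. Such tissue needs acetylxylan esterase in the digest. Ripe wheat has far less acetylation and a stronger feruloylated signal, and this design includes no immature stage. No further digestion is planned.

We will read 745 and 877 as feruloylated oligomers and normalize their images to the xyloglucan standard. Outer and central endosperm will be outlined on optical images by someone unaware of the fertilizer rate. Within each region, summed feruloylated signal will be divided by summed nonferuloylated arabinoxylan signal.

Ratios will be averaged by region within each plot, and nitrogen rates will be compared with the plot as the experimental unit. Differences will be reported with confidence intervals and described as changes in a relative index, since the two oligomer classes do not ionize equally.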